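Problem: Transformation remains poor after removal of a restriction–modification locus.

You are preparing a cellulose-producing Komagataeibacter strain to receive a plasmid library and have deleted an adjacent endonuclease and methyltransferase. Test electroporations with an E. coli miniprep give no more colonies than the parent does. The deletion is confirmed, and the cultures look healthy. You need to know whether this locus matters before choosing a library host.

Possible cause: The methyltransferase may have kept a methylation-dependent (Type IV) nuclease silent. Once expressed, that enzyme can attack DNA marked by E. coli Dcm or by the parent, replacing the barrier you removed. This requires no extra mutation and spares the mutant's unmarked chromosome, so sequencing and healthy growth cannot exclude it. Its frequency is unknown, so test for it as follows.

1. Build a strain with only the endonuclease inactivated. This is the most important step, because it removes cutting while preserving methylation.

2. Isolate the same plasmid from E. coli, the parent and the whole-locus mutant. Transform all three Komagataeibacter strains with each preparation. Include DNA from methylation-deficient E. coli if available.

3. For plasmid with unprotected sites, divide transformants per microgram in the endonuclease-only strain by those in the parent. Calculate the interval on log efficiencies. This is fold restriction, and it should fall to about one with parent-derived plasmid.

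4. Check whether the whole-locus mutant accepts its own plasmid much better than the parent's. If so, passage that plasmid through E. coli again. Losing the advantage points to modification rather than a plasmid mutation.

5. Express the methyltransferase alone in the whole-locus mutant during growth for competent cells, with an empty vector as the control. Repression of a second barrier predicts more colonies from methylated plasmid and no change with the mutant's own.

6. If these tests are positive, compare transcriptomes under the same growth conditions and search the entire genome for upregulated nucleases. Deleting the candidate from the whole-locus mutant should erase the source effect. Test direct repression using a promoter reporter with and without an intact methylation site.

Interpretation: Call restriction weak only when step 3 gives a ratio tightly around one for unprotected DNA. If the two mutants match across sources, your first comparison was sufficient. With only your present data, record that net transformation was unchanged and that the locus's contribution is unresolved.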